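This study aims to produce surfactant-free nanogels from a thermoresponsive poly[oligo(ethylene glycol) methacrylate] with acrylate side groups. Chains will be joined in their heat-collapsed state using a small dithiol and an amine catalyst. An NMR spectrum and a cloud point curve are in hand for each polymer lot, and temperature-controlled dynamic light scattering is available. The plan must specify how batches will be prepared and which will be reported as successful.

Success will be defined as survival below the cloud point. Hot diameter will not be used to rank batches, because collapsed chains form small particles whether or not they are joined.

All three components will be combined in tetrahydrofuran (THF) before particles form. Simply heating them in water can yield aggregates that redissolve, probably because the collapsing chains leave the small reagents outside. We will not rely on dithiol diffusing in afterwards.

1. We will obtain acrylate content from NMR and calculate moles of dithiol as 0.5 × polymer mass in grams × moles of acrylate per gram.
2. Polymer will be dissolved at about 0.5 mg/mL in THF. We will add 2,2′-(ethylenedioxy)diethanethiol from a roughly 1 mg/mL THF stock, followed by catalytic triethylamine.
3. The fresh mixture will be dripped, with vigorous stirring, into three volumes of deionized water preheated to 70 °C. Salt will be excluded because it enlarges the particles.
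4. The vessel will remain vented in a fume hood throughout and be held at 70 °C for two hours, allowing about an hour for THF evaporation.
5. Diameter and scattering intensity will be recorded hot, well below the cloud point, and after reheating, accounting for any change in attenuator setting.
6. Batches that swell and contract again will pass. Those whose scattering drops to near background will fail, prompting a new acrylate determination and adjustment of the dithiol and catalyst loadings.
7. Where possible, passing batches will be examined by cryogenic electron microscopy, since an apparent single particle may be a cluster of smaller ones.

Support for this route is limited to one lightly acrylated copolymer with hydrophobic spacers, and the location of the reagents has not been measured. We will therefore treat the amounts as starting points and apply the cooling test to every lot.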